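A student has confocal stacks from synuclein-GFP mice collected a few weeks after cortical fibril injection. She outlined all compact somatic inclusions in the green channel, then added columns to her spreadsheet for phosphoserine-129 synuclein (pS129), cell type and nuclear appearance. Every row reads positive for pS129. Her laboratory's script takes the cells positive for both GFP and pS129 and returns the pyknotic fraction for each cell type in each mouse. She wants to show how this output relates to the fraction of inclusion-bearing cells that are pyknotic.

Begin with how a cell enters the data. Tagged synuclein aggregates into a bright GFP body, and the antibody labels that body if it carries accessible pS129.

Take N inclusion-bearing cells of one type, of which a fraction q lack the label. Let a be the pyknosis rate among the negatives and b the rate among the positives. There are Nqa + N(1 − q)b pyknotic cells, so the desired fraction is

P = qa + (1 − q)b.

A script that requires both signals returns b, which falls short by

P − b = q(a − b).

An undercount therefore needs unlabelled inclusions to exist and to accompany pyknosis more often than labelled ones do. Both conditions can hold in seeded A53T synuclein-GFP mice.

Here, however, the outlines came from GFP alone, so negatives had every chance to appear, and none did. For these cells q = 0, which gives P = b. The script discards nothing and already separates the cell types. She should run it unchanged and report its fractions, treating each mouse as one replicate.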